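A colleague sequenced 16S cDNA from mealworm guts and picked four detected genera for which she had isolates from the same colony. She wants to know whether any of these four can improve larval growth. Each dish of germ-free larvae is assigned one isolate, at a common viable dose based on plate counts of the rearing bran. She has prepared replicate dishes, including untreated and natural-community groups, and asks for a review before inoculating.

Go ahead as planned. RNA surveys cause trouble when read percentages become cell proportions in a mixture, because unequal rRNA content can lead to an excess of one member. DNA is the default for that job, although experience differs among labs and any recipe needs checking in its host.

Here each dish receives a single strain, dosed by viable count, so no ratio comes from the reads. The survey merely suggested candidates, and repeating it with DNA is unnecessary. Compare each isolate's survival and weight results with both controls, counting dishes as replicates.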